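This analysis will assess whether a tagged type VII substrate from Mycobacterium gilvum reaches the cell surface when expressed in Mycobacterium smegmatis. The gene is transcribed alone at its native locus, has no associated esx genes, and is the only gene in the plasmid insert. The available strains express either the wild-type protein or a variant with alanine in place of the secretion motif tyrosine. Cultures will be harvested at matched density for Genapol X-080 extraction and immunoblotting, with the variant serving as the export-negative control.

Bands in a Genapol extract arise when mild detergent removes proteins from the outer layers of intact bacteria. Lysis and nonspecific extraction can also contribute, so interpretation requires a strain that produces the substrate but does not export it.

A motif mutant can fail in that role when a substrate is encoded with its own upstream esx pair. Release into the medium may stop while extractability persists, and deleting the pair is then the preferred control. This gene has no associated pair, either at its native locus or on the plasmid. Motif mutations do block surface localization of some substrates, so the study will use the existing variant as planned.

1. We will grow both strains in parallel, reserve whole cells and collect the culture supernatants.
2. We will treat the remaining cells with Genapol under identical conditions and retain both the extracts and the extracted pellets.
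3. We will blot all four fractions for the tag, matching culture equivalents and exposures between strains.
4. We will confirm that the variant is abundant enough in whole cells for an empty extract to be informative. Accumulation above the wild-type level will not be required.
5. We will probe a cytosolic marker to detect lysis and an endogenous surface protein to confirm comparable extraction and general export. Preparations that fail either check will be repeated.
6. We will accept the control if the variant is present in cells and absent from both supernatant and extract. As with any control, unexplained extract signal would prompt testing in a mutant of the responsible secretion system.
7. We will immunostain intact bacteria to assess exposure independently.

With these checks satisfied, an extract band found only in the wild-type strain will be reported as motif-dependent export to the detergent-extractable fraction. No additional construct is planned.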